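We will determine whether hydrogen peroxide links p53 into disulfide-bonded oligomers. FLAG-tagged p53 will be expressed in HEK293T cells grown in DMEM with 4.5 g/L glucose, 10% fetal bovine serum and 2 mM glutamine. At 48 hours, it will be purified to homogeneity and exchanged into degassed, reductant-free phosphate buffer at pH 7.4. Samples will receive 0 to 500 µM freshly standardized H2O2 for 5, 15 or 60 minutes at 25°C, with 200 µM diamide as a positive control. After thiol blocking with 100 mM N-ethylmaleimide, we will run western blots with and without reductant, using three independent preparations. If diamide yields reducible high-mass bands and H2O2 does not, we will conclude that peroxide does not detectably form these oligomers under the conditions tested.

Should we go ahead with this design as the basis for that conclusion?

The conclusion rests on a missing band, so what matters is whether peroxide could make disulfide-linked p53 that the blot fails to show. Linked species might transfer poorly, lose antibody recognition or come apart during handling. The diamide control addresses these possibilities well, because it sends the same protein with the same kind of bond through the same steps, and the conclusion is drawn only if those bands appear. Ordinary p53 tetramers should separate in SDS, and the reduced lanes distinguish disulfides from other stable aggregates. Blocking with 100 mM N-ethylmaleimide should also quickly stop free thiols from forming or reshuffling bonds during denaturation.

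A second possibility is that the peroxide disappears before it reaches the protein. Serum, any pyruvate in the medium and cellular peroxidases would matter if the cells were being treated. Here the exposure follows purification to homogeneity and exchange into reductant-free buffer, so the culture conditions should have no bearing on the dose. Fresh standardization rules out a decayed stock, and the untreated sample will show any oxidation acquired during purification.

Peroxide could also react with p53 without linking it, by forming disulfides within a single chain or taking cysteines to sulfinic and sulfonic acids. Those products would run at or near the monomer position, but they would not make the conclusion wrong, since it concerns oligomers and does not claim that p53 escapes oxidation. The range of doses and times makes it unlikely that a substantial window of linkage would be missed.

Finally, peroxide reacts slowly with most protein thiols, and in cells the reaction can be assisted by bicarbonate or relayed through peroxiredoxins. A negative result in phosphate buffer would therefore leave the cellular question open. The proposed wording already respects that limit by saying that oligomers do not detectably form under the conditions tested.

I am confident that the design, with its three independent preparations, supports that conclusion as written. Go ahead.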